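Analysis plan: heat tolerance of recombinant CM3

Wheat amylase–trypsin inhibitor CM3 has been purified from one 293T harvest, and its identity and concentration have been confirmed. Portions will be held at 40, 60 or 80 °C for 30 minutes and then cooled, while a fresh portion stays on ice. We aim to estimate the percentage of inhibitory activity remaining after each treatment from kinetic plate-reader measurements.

Inhibition data arise when a protein slows an enzyme reaction, so a loss is measurable only if the untreated protein inhibits that enzyme. Recombinant ATIs can lack activity against α-amylase and trypsin alike, including CM3 from human cells and CM1, CM3 and 0.19 from Pichia. Our endpoint will therefore be α-glucosidase inhibition, which has the strongest support for 293T-derived CM3.

Because that support is narrow, heating will begin only once fresh CM3 inhibits dose-dependently, acarbose inhibits and mock-purified material does not. If CM3 leaves the yeast enzyme unaffected, we will try another source.

Serial dilutions will be preincubated with enzyme for 10 minutes at 37 °C and pH 6.8. Hydrolysis of p-nitrophenyl-α-D-glucopyranoside, supplied at or below Km, will be monitored at 405 nm. Slopes corrected for enzyme-free wells will give I = 1 − (sample slope / matched buffer slope).

Retention will be 100 × IC50(unheated) / IC50(heated). Where curves fall short of 50% inhibition, we will substitute 100 × I(heated) / I(unheated) at one dose in the approximately proportional region. No conclusions about allergenicity will be drawn.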